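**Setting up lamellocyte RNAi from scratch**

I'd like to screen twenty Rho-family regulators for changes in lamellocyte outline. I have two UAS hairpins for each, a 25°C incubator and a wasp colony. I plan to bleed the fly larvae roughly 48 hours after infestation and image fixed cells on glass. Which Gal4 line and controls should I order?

**Best answer**

Your constraint is that short window. Cutting off a protein's supply has no effect until the existing stock runs down, so cells that develop quickly can look healthy despite a good hairpin. The tempting lines, atilla-Gal4 and msnF9-Gal4, wait until lamellocytes are differentiating, which probably costs you hits among the more stable proteins.

Order Tep4-Gal4, Bloomington 76750. It's known for progenitor expression, but it also drives in lamellocytes, and more strongly than atilla-Gal4. Add luciferase RNAi for a baseline and frl, Rac2 or Cdc42 RNAi for an unmistakable stellate phenotype. Skip WAVE and Arp2/3, whose knockdown leaves these cells looking ordinary. Your incubator is fine for validated targets. For new ones, stain where you can before believing a negative: the protein should drop in lamellocytes and hold steady in plasmatocytes.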